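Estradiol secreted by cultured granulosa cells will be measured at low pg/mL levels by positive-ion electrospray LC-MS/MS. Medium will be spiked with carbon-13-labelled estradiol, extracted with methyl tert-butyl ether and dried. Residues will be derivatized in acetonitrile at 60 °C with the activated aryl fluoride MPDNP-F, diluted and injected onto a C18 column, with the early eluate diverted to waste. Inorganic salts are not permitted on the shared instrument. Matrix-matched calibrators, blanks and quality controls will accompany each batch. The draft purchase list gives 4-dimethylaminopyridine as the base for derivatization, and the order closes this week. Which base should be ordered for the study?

The base must promote attack by the estradiol phenol on an activated aryl fluoride in acetonitrile and take up the acid released. Carbonate or bicarbonate would ordinarily serve, but both are excluded by the instrument rule. The question is therefore whether 4-dimethylaminopyridine (DMAP) has a drawback serious enough to favour another organic base, such as triethylamine.

DMAP is a strong nucleophile and can itself displace fluoride from MPDNP-F. The product, however, is an arylpyridinium on a ring that remains strongly activated, so it can still transfer the aryl group to a phenoxide. Even if some persists, the reagent is in enormous excess over picograms of estradiol. DMAP has no NH group through which to form a stable neutral aniline, as a primary or secondary amine would. Triethylamine is of similar basicity in acetonitrile and offers no clear gain in conversion.

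DMAP also ionizes very efficiently in positive electrospray and is not removed by evaporation as readily as simple amines, raising the possibility of suppression and source contamination. In an ordinary acidic mobile phase it is a small, polar cation with little retention on C18, whereas the steroid derivative is retained much longer. The planned diversion should remove most of it. Any remaining suppression or variation in yield will be shared by the carbon-13 standard, which is added before extraction and coelutes with the analyte. Triethylamine would bring its own persistent background to a shared instrument.

Finally, base could promote reaction at the 17-hydroxyl or with medium components. A secondary alcohol is far less acidic than the phenol and should remain essentially untouched under such mild conditions. Salts, amino acids and most phenol red stay in the aqueous layer during ether extraction, and the matrix-matched calibrators and blanks will reveal relevant interference or inadequate sensitivity.

DMAP should be ordered as listed. Confidence in this choice is fairly high, and the planned batch controls make a separate comparison of bases unnecessary.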